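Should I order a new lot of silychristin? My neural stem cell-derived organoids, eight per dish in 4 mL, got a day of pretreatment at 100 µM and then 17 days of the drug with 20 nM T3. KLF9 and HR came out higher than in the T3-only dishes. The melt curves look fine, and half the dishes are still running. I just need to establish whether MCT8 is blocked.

**Best answer:** Measure how much T3 your remaining organoids remove from their medium before you order anything. Change the medium completely, incubate the same T3 medium in empty dishes, and collect everything at 48 hours for LC-MS/MS. Work out depletion = 1 − (culture T3 / empty-dish T3).

Chronically treated T3-only organoids usually clear most of the hormone, and active silychristin should cut that by around half, depending on the line. Compare diameters and apoptosis staining too, since less living tissue consumes less hormone.

Your qPCR is compatible with a good lot. Weeks of silychristin plus T3 can increase those transcripts. LAT1 and LAT2 might let in enough hormone to maintain signalling, though that does not explain the overshoot. Nor does the rise prove blockade, as deiodinase inhibition produces it too.

Have the facility report 3,3′-T2 and 3′-T1 as well. Lower depletion with T2 / (T2 + T1) matching the T3-only dishes favours a transport effect. Because the evidence is narrow and off-target effects are possible, include T3 with 30 µM iopanoic acid next time. It should push that fraction close to one.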